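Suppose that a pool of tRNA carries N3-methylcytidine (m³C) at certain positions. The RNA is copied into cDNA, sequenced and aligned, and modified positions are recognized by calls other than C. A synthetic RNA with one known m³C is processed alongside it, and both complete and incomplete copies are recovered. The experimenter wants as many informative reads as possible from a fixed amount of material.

An enzyme reaching m³C continues with probability r, and a continuing copy is mismatched with probability m. Useful yield is therefore r × m, estimated as mutated read-through reads divided by all reads reaching the site, including stops. Both factors are specific to m³C, so general fidelity and m¹A bypass determine neither. ProtoScript II, despite descending from M-MuLV, tends to exceed HIV-1 RT in read-through and narrowly exceed it and RT-1306 in mutation. Start with it in supplied buffer with 1 mM dNTPs at 42 °C. Evidence across sequences and buffers is sparse, so measure the yield on your standard.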